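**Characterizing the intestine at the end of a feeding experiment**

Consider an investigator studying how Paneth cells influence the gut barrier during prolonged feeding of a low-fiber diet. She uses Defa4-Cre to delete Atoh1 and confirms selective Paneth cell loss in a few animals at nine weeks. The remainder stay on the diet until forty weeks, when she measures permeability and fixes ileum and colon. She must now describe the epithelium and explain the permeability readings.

A constitutive Cre model must be validated at the age at which it is used. The nine-week check cannot certify the forty-week animals, because secretory loss in this cross broadens with age.

Begin by listing every lineage that needs the deleted gene, and regard all of them as vulnerable within the driver's territory. Here that predicts an ileum composed largely of enterocytes, with few or no Paneth, goblet or enteroendocrine cells. The colon should keep its colonocytes and its goblet, enteroendocrine and tuft cells.

Next, stain early and final samples for lysozyme, MUC2, chromogranin A and DCLK1. Compare counts per crypt-villus unit with controls matched for age and diet. Each animal's colon verifies the last three stains. Judge ileal tuft cells independently, as Atoh1 is not always necessary for their development. Direct counting matters because the progression is thinly documented, especially without inflammation.

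Finally, word the conclusion to fit the counts. If several lineages have disappeared, altered permeability reflects a small intestine deficient in secretory cells. A claim about Paneth cells alone requires validated young mice and independent corroboration.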